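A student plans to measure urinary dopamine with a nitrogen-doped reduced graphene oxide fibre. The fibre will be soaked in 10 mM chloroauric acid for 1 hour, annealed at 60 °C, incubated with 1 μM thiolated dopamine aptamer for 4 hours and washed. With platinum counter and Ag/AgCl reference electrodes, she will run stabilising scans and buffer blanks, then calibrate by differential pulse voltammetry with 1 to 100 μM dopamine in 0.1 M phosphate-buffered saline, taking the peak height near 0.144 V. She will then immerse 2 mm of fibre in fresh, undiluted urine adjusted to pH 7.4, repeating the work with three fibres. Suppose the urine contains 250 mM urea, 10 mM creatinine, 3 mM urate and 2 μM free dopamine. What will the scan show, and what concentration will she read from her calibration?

Let's follow a dopamine molecule. Once we bring the urine to pH 7.4, it starts oxidising in air, but over a few minutes we expect most to survive. It then reaches the fibre, where the aptamer may capture it, and gives up two electrons near 0.144 V.

Now we follow urate, which arrives with 1,500 molecules for every dopamine. Urea and creatinine are essentially silent at these potentials, but urate oxidises readily near 0.26 V. It needs no aptamer, because a soak in DNA leaves plenty of porous carbon and gold exposed. The aptamer's negative charge repels some urate, but even hundredfold discrimination leaves a signal fifteen times dopamine's.

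Does the 116 mV gap rescue us? For a realistically broad peak, about 90 mV wide at half height, the current that far away is roughly 4% of the maximum. With equal sensitivities, that resembles over 100 μM dopamine. Even with tenfold discrimination, it resembles over 10 μM. We would need both a very sharp peak and strong rejection, and buffer calibrations test neither for urate.

So we expect a large urate peak near 0.26 V, with dopamine lost on its rising flank. Reading the current at 0.144 V will probably give a large overestimate, roughly tens of micromolar or more, on all three fibres. No valid concentration can be read, and dilution preserves the ratio. She should run 3 mM urate alone, then isolate dopamine by alumina extraction and check spike recovery, ideally against HPLC.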